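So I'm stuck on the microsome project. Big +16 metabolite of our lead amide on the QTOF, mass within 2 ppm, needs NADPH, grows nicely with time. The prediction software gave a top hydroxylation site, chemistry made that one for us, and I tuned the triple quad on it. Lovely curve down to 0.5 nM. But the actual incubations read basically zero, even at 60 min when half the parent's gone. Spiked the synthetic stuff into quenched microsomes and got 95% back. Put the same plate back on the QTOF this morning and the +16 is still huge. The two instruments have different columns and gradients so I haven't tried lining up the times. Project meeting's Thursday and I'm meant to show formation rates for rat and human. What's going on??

Most likely chemistry made a different isomer from the one your microsomes make. Accurate mass can't locate the oxygen, and your transition or retention window could miss another hydroxylation product or an N- or S-oxide.

Today, run the standard, incubation and a mixture on the QTOF with MS/MS. Two peaks or different fragments confirm it. Compare the amide cleavage fragments, since an oxygen on the opposite side of that bond shifts them by 16 while the precursor stays the same. If retention and fragments both match, check the triple quad's window and divert timing with that mixture. Otherwise, build transitions from the real metabolite's fragments and run them unscheduled.

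For Thursday, use the QTOF data to compare rat and human as metabolite to internal standard area ratio per minute per mg protein, using early, linear time points. Add intrinsic clearance from parent loss. Label it "+16, site unassigned", as absolute rates need the right standard or another calibration.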